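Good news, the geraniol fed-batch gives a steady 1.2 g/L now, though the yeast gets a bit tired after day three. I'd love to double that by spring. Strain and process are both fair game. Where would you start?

I'd start by pulling geraniol out of the broth as it forms, since 1.2 g/L is enough to stress yeast and could explain the fade. Add 10 to 20% isopropyl myristate by volume when feeding begins, and assay both phases. If you already use an overlay, increase it or replace some on day two.

In that run, track viability, ethanol, acetate and dissolved oxygen. If ethanol builds up, slow the feed and keep oxygen above 30%. If healthy cells stall, try a pulse of nitrogen, trace metals and vitamins. For a plasmid-borne pathway, plate day-four cells with and without selection, and integrate the genes if you see loss.

Meanwhile, start on GPP supply, usually the main strain limitation. My first build would fuse a truncated geraniol synthase to the GPP-favoring Erg20 F96W/N127W variant, with extra tHMG1 and IDI1. If you have those already, add synthase copies and put native ERG20 under the HXT1 promoter so less GPP drains to sterols during glucose limitation.

Check your GC traces for citronellol and geranyl acetate too. If either is substantial, deleting OYE2 or ATF1, respectively, recovers product you're already making.

Doubling by spring is plausible with both efforts combined. Screen the new strains with the overlay present, or toxicity may hide your best producer.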